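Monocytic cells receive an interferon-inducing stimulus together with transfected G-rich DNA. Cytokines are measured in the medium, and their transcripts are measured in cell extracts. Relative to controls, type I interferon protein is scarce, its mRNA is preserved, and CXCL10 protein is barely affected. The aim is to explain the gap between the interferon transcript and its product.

Protein synthesis is roughly mRNA abundance multiplied by translation per message. Extracting total RNA measures only abundance. Because translation varies between messages, CXCL10 can escape while interferon and most other proteins stop being made. Its secretion therefore cannot establish normal translation or viability.

Messages carrying more ribosomes sediment farther, which provides the missing measurement. About eight hours after transfection, hold ribosomes in place with 100 µg/ml cycloheximide and separate cytosolic lysate on 10–50% sucrose. Absorbance at 254 nm mostly reflects ribosomal RNA, so polysome loss indicates global shutdown. Compare with an equal-mass control having thymines for terminal guanines, include untreated cells, and measure viability.

Next, locate individual messages in about four fractions. Equal foreign RNA added before extraction experiences the same losses as the target. Since each PCR cycle approximately doubles product, recovery-corrected abundance is proportional to 2^(Ct_spike − Ct_target). Dividing by the sum across fractions removes overall abundance and leaves the distribution.

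A lighter IFNB1 distribution with a heavier CXCL10 distribution indicates selective escape. Direct evidence comes from THP-1 cells, so run these measurements before assuming it elsewhere.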